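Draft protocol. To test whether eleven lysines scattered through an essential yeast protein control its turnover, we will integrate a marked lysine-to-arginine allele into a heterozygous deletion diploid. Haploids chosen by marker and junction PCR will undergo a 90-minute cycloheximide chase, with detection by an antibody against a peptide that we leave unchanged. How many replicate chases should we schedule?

Comments. Altered antibody binding is an unlikely problem, since the epitope is untouched. What matters for replication is that dispersed edits are assumed to arrive as a set, although an unedited copy shares the nucleus. Some can disappear during integration, probably because the cell recombines or repairs against that copy. If the second chromosome restores a lysine that accepts ubiquitin, turnover could look normal, and every repeat would reinforce the mistaken conclusion that these lysines don't matter.

Correct markers and junctions don't guarantee a complete allele, so settle the genotype before booking chases.

1. Dissect several independent transformants, checking for four viable spores and 2:2 marker segregation.
2. Sequence the whole gene from each chosen haploid's genomic DNA, confirming all eleven arginines.
3. If lysines keep returning, use a centromeric plasmid with the native promoter in deletion haploids. Verify it again, and put the wild-type control on the same vector.
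4. Schedule at least three independent chases with verified strains.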